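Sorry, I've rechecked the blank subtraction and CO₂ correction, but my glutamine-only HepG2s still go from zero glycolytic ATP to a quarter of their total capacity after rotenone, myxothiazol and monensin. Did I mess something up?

Probably not. After respiratory inhibitors and monensin, sugar-free cells can show a floor of apparent glycolytic capacity, even from a zero baseline. Blanks miss acid that comes from cells, and the CO₂ correction is zero once respiration stops, so neither removes it. Glutamine itself can't supply glycolytic ATP.

The floor's source is uncertain. I'd consider three possibilities:

1. Acid may be overestimated or may not come from glycolysis. Monensin exchanges sodium for protons, and an injection with mismatched pH can also disturb the first reading. Check the medium's buffering power, adjust the injection solutions to pH 7.4 and use the later cycles.
2. HepG2 cells store glycogen well, especially when grown in high glucose, and may draw on it after the drugs. This usually gives a burst that fades as the stores empty. Try 2 to 4 hours without glucose beforehand, or overnight growth in 5 mM glucose, keeping glutamine present. A glycogen phosphorylase inhibitor such as CP-91149 tests this more directly.
3. Leftover glucose could contribute, though your zero baseline makes it less likely. Wash three times with glucose-free, serum-free medium, and check that the drugs were diluted in it too.

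Look at your existing traces first. A rise that declines over several cycles fits glycogen, while a single spike suggests a pH disturbance.

On the next plate, compare your usual condition with glucose-depleted cells and cells given 50 mM 2-DG before the inhibitors, using four or five wells each. Read for 30 to 40 minutes after monensin, then assay the medium for lactate. If depletion and 2-DG both suppress acidification and lactate in well-washed cells, glycogen is the likely source. Acid without lactate shouldn't be counted as ATP. Check that the cells are still attached, because dying cells also give a fading signal. If it remains unclear, measure glycogen in parallel wells before and after the drugs.

Meanwhile, keep the data and report the rate as apparent capacity (B), alongside that of identically treated glucose wells (G) and B/G. Recalculate total capacity and any flexibility index with and without B, and trust conclusions that survive both. Treat G minus B, calculated within each experiment, only as a sensitivity estimate, since glucose-fed cells may not share the floor. Acid exceeding lactate by about B in the glucose wells would support subtracting it.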